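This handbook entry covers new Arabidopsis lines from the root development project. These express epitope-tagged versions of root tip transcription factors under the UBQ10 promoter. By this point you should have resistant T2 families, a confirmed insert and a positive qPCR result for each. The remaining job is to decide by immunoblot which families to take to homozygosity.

A blot shows only protein that survived until harvest, and leaves can degrade a factor despite abundant transcript.

1. Harvest root tips, because the site of highest native expression is the best first guess for accumulation.
2. Test them alongside leaves and wild-type equivalents, because proteins differ.
3. Score every family at one age in the tissue giving bands, because rosettes alone could eliminate good families.
4. Investigate blanks by exposing live leaf protoplasts to 50 µM MG132 or DMSO for zero, two and four hours. Signal requiring MG132 suggests proteasomal destruction.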